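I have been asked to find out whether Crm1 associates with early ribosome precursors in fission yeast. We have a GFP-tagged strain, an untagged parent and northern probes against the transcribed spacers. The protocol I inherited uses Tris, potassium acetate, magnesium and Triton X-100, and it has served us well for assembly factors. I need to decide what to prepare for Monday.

Success with assembly factors doesn't reassure me. In budding yeast, this buffer can lose every Crm1-bound pre-ribosome, whereas a phosphate formulation recovers them without extra Ran.

I'll make that whole recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, plus protease and RNase inhibitors.

The evidence is thin and concerns another species, so I'll split one extract, binding and washing half in each buffer. Unless pre-40S and pre-60S cargoes come down, missing early precursors tell me nothing.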